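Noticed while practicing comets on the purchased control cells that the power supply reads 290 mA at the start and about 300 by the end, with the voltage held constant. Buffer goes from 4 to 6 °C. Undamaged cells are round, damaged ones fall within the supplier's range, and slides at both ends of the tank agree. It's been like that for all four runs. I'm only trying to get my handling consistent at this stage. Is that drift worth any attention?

No, that drift is normal. Buffer conducts better as it warms, by roughly 2% per degree, so at constant voltage a 2 °C rise accounts for your extra 10 mA. Your controls behave and both ends of the tank agree, so keep the buffer volume, voltage and timings as they are. Jot down the starting current each run, since a sudden change is a handy flag for a different buffer depth or a wrongly made batch.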